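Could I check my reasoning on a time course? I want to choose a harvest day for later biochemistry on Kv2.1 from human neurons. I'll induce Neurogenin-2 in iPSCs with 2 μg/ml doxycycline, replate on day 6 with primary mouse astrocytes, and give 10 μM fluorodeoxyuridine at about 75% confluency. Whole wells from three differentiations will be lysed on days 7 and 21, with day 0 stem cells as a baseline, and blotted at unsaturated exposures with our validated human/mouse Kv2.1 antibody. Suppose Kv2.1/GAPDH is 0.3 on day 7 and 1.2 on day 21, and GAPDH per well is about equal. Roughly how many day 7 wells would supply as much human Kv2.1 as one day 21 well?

The ratio can be converted to yield because whole wells are lysed and GAPDH per well is about equal. Total Kv2.1 per well then rises by 1.2/0.3, or fourfold. Much of the GAPDH may be astrocytic, and the proportions of the two cell types may shift, but that affects expression per neuron and leaves the per-well calculation intact. Unsaturated exposures support treating the signals as proportional.

The main question is how much of the band is mouse protein, since the antibody detects both species and the day 0 sample contains no astrocytes. Kv2.1 is predominantly neuronal, cultured astrocytes should contain little, and few mouse neurons survive ordinary astrocyte expansion and passaging. As a rough illustration, a constant mouse contribution of 0.03, a tenth of the day 7 band, gives 1.17/0.27, or 4.3 wells. Even a third of that band gives only 5.5 wells. Doubling the estimate would require more than half of the day 7 signal to be mouse, which is unlikely.

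A growing mouse contribution would push the estimate the other way. To bring it down to two wells, astrocytes would have to supply roughly 0.6 units on day 21, half the band and twice the entire day 7 signal. Fluorodeoxyuridine limits their expansion, and steady GAPDH argues against substantial overgrowth, so this would require a strong induction in cells that normally express little. Meanwhile, Neurogenin-2 neurons grow extensive processes and mature electrically over those two weeks, which readily explains the increase.

About four day 7 wells should therefore supply as much human Kv2.1 as one day 21 well. Day 21 is the better harvest of the two, giving the same amount of channel in roughly a quarter of the total lysate.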